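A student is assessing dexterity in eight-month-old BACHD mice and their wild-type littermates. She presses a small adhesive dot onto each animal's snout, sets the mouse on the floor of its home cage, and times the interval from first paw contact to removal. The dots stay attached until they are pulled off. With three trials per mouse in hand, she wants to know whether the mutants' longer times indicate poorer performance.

Start from the ways a trial can end. Suppose skilled completion takes an average time c, while a fraction p of trials ends through an uncontrolled shortcut taking time s. The expected time is

T = (1 − p)c + ps.

If disease raises both c and p, T can move either way. This may be why BACHD mice from 2 to 12 months, and young N171-82Q mice, can descend a pole sooner than controls while doing worse on the rotarod. Sliding and haste to leave a height are possible, untested causes. On poles and raised beams, therefore, direction must be predicted by model and age, and times read with error counts. Findings vary between laboratories, so those tasks need a local pilot.

In this experiment, the mouse stands on its cage floor, and the dot comes off only when pulled. There is no height to escape, and clumsiness cannot stop the clock early. Thus p = 0 and T = c.

She should average each animal's three trials and compare genotypes with an ordinary two-sided test. Reliably longer removal times indicate poorer sensorimotor performance.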